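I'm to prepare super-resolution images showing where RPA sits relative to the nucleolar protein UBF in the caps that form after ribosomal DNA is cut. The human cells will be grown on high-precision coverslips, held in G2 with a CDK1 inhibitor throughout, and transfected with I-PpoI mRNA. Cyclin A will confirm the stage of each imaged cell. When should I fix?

My instinct is one fixation at 6 hours. That means viewing a triggered response long after its start, when early differences may have closed. With this nuclease they do close: S/G2 cells show RPA by 2 hours, G1 cells follow from about 4, and a late slide can make resection look independent of stage.

But catching up needs a trailing population, and I won't have one. Every cell I image will be in G2, and I'm not ranking treatments by speed either. I just need formed caps with clear RPA, which 6 hours should provide, though I'll check that the CDK1 inhibitor doesn't suppress resection. I'll fix once at that time and spend the microscope session on well-resolved caps.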